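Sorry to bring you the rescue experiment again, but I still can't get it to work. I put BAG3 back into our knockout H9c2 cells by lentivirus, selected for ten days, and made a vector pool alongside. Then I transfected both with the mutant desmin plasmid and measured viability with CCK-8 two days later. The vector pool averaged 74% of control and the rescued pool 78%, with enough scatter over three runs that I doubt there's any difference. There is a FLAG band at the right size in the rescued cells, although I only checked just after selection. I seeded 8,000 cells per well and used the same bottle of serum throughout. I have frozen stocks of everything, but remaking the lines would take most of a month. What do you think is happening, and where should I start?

My best bet is that the assay or its normalisation is hiding a rescue, so I wouldn't remake the lines yet. On these numbers you have only 26 points of viability to recover, and a partial rescue could easily disappear into CCK-8 scatter.

These are the causes I'd consider, in the order I'd check them:

1. The control may be dying too. If it is each pool's own GFP or wild-type desmin transfection, cells lacking BAG3 may struggle with that load as well, perhaps more so if the lentivirus also expresses GFP. If the control halved viability only in the vector pool, your 74% and 78% would really be 37% and 78%. This is uncertain for BAG3, so look for lower raw control absorbances in the vector pool across your three runs.
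2. The readout is diluted. Untransfected cells contribute to CCK-8, and H9c2 often transfect poorly. At 8,000 per 96-well, they may also be confluent by the reading. Try 4,000 to 5,000 and score only transfected cells, using the desmin tag or a little co-transfected GFP.
3. The loss may not depend on BAG3. If your control is untransfected cells, much of it could be transfection toxicity. Compare mutant and wild-type desmin with reagent-only wells within each line, and include parental cells. If parentals then drop as far as the knockout, there is nothing to rescue on this readout.
4. Expression has faded or is patchy. A band just after selection doesn't tell you how many cells express it now. Stain for FLAG, and blot with a BAG3 antibody beside parental lysate, since too much can also be a problem.
5. The construct or clone is at fault. The tag could impair function, or the knockout's sensitivity could be a clonal quirk.

Start with those raw readings, then the blot and one imaging plate containing parental, vector and rescued cells, each given reagent only, empty or tag-only plasmid, wild-type desmin or mutant desmin. Add a fixable dead-cell dye and fix at 48 and 72 hours, stain for FLAG and desmin, and count surviving transfected cells and the fraction with aggregates. Aggregation may show a BAG3 effect well before viability does. Divide every viable fraction, controls included, by that line's reagent-only value. Control toxicity that disappears with BAG3 suggests rescue of general expression stress.

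If parental and vector cells still look alike, work on the assay window. If they differ and only FLAG-positive cells resemble parentals, thaw an early vial and keep it under selection. If expression is good but rescue still fails, test untagged BAG3 transiently and a second knockout clone before committing that month.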